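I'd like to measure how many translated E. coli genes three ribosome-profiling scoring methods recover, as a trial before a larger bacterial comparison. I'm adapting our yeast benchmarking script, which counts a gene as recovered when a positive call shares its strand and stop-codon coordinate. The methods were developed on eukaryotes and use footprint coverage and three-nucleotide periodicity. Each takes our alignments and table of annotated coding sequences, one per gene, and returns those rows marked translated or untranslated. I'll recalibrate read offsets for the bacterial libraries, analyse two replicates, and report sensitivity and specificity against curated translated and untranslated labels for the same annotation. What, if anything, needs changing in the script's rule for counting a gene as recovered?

The rule uses strand and stop coordinate as a gene's identity, so what matters is whether that could credit the wrong gene or miss the right one in your set-up.

E. coli genes often overlap within operons, but overlapping genes in different frames or on opposite strands have different identifiers under this rule. Alternative starts in the same frame do share a stop, and that would matter if the methods were discovering open reading frames, because a call on an internal fragment could earn credit for the whole gene. Here they only label the rows you supply, with one coding sequence per gene, so they produce no such alternative calls.

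Coordinate conventions could cause misses if one file included the stop codon and another excluded it. However, the returned rows and the curated labels refer to the same annotation, so the coordinates are carried through. The same reasoning covers unusual cases such as the frameshifted prfB, whose row retains its annotated end however well it scores.

Bacterial footprints generally show weaker periodicity, even with recalibrated offsets, and reads from a translated neighbour can spill into an untranslated gene. Either could make a method label a row wrongly. The rule would still attach that call to the correct gene, and your curated labels would register it as a false negative or false positive. Those are the performance differences your trial is meant to measure.

In this design, matching on strand and stop coordinate amounts to matching each annotated gene to its own row. Nothing in the rule needs changing, so go ahead with it as planned.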